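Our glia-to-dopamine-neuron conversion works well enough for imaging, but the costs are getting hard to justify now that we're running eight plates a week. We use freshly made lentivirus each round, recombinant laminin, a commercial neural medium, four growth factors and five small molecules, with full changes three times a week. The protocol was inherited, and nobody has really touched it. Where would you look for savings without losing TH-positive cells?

I'd start with the small molecules and base medium. If you're converting human glial progenitors with Ascl1, Lmx1a, Nurr1 and REST knockdown, try Neurobasal with B27 from day 3, without CHIR99021, SB431542, LDN193189, Noggin or valproate. That cocktail suits fibroblasts, but here CHIR99021 and an NDiff227 base can both hold TH back, so you may gain cells while saving money. Keep your growth factors, cAMP and any doxycycline. This may vary by line, so test both bases with and without the cocktail, and stain for Ki67, as more glia may keep dividing.

Then cost one plate, including labour, so you know which other items dominate.

- Try half changes three times a week once the first week is over. This roughly halves medium and additive use, although labile ingredients may need topping up.
- Make one large virus batch, freeze single-use aliquots at -80°C, and titre a thawed one. Test half and a quarter of your current dose too.
- Drop each growth factor and remaining small molecule in turn, then try half doses of those that matter. I'd keep GDNF and BDNF initially.
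- Titrate laminin down to half, or compare mouse laminin over polyornithine. Keep recombinant if you need defined conditions.

If imaging is the only readout, moving to 96-well plates could be the biggest saving of all. Fill the outer wells with PBS to limit evaporation.

Run the comparisons in triplicate beside the full protocol, and count TH-positive cells per well at your usual endpoint, since percentages can hide cell loss. Confirm the combined changes in two independent conversions, because individually dispensable factors may be covering for each other.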